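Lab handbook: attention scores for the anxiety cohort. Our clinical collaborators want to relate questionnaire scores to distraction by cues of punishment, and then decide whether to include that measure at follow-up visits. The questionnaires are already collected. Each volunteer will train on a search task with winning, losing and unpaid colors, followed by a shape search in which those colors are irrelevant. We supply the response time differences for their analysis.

1. Score misses and timeouts as zero throughout. If missing costs more than answering, attention pays, and the supposed punishment score may reflect reward.
2. Charge 10¢ on 80% of correct loss trials and award 10¢ on the rest. Reverse this for gain, and leave neutral unpaid. This is the essential step, since it makes selecting the loss color costly.
3. Say only that winning and losing are possible. Volunteers generally go on responding, so add no miss penalty. Confirm this for each color while piloting.
4. Always display the color with the lowest correct count, randomizing ties. Loss accuracy runs slightly lower, and unequal practice could shrink the score.
5. Subtract trained neutral response times from loss response times, because any former target can distract. Confirm gain capture too.
6. Ask why money came and went, and test whether citing color interacts with distractor condition. Intentional skipping predicts loss capture, especially in those who noticed.
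7. Warn the collaborators that loss capture may be near zero. Check split-half reliability before correlating it with anxiety.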